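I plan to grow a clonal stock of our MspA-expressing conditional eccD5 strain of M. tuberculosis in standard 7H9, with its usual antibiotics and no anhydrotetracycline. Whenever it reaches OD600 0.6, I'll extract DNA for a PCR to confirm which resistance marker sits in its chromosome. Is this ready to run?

You have a permeable, somewhat compromised cell in a medium designed for intact ones, and that can make routine supplements inhibitory. Indeed, this strain can lag in 7H9 even unrepressed. Copper and zinc each inhibit it, unlike iron, probably because the porin admits more than it can detoxify. In a rescue assay, that would understate the benefit of MspA, and you'd omit both metals.

To mislead you, though, the lag has to feed into the measurement. You're harvesting by density and asking which marker a clone carries, and slow growth won't turn one marker into another. Go ahead in standard 7H9, collect the cells when they're ready, and run your usual PCR.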